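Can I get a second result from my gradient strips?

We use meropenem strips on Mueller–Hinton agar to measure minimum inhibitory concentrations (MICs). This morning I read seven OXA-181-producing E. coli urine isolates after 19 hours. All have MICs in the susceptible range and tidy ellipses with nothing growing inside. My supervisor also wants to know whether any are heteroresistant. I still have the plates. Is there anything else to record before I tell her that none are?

Best answer: Tell her they are undetermined, and keep incubating. In OXA-48-like producers such as yours, a surviving minority can take until about 40 hours to form visible colonies. A susceptible MIC and an empty overnight ellipse cannot exclude that.

1. Record the MICs and photograph the plates now. Only this standard-time reading determines susceptibility categories.
2. Return the same plates to 37 °C with a susceptible control set up alongside them. If you had no control, start again with one.
3. If possible, also prepare Mueller–Hinton lawns with a 10 µg meropenem disk and a disk containing 10 µg meropenem plus 5 µg avibactam. Include the control, and measure, count and photograph at 18–20 hours before reincubating.
4. When each plate reaches 40 hours in total, compare it closely with its photograph. There may be only a few new colonies.
5. Examine the control. If its inhibition area remains clear, fading drug alone is an unlikely explanation for late colonies. If it does not, repeat the run.
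6. Examine the combination zone. Colonies around meropenem but none around the combination suggest reliance on an avibactam-sensitive enzyme. Go by colonies, because the diameter may barely change. This check does not apply to metallo-beta-lactamases.
7. Call an isolate positive if discrete colonies of the same species appear inside at either reading. Call it screen-negative only if it remains clear at 40 hours. State the timing, and report carbapenemase status separately.

The evidence for 40 hours is thin and comes from disks, so use the parallel disks to check your strips. Cells rarer than roughly one in 100,000 can be missed, and a clear ellipse does not show that treatment will work. Local enzymatic destruction of meropenem could also contribute to late growth. To confirm, compare colony and parent MICs and perform population analysis profiling promptly, since resistance can fade on drug-free medium.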